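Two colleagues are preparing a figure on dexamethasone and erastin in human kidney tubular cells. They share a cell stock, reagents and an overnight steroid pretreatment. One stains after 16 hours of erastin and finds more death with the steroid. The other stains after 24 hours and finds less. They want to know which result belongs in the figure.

Death curves can cross, so both results may be right. Dexamethasone depletes glutathione, but receptor-driven ferritin induction and reduced labile iron apparently outweigh that later.

Run one shared series from first death until most controls die. Within each replicate and time, divide viability with steroid plus erastin by viability with vehicle plus erastin. Claim reversal only with a treatment-by-time interaction and ratios moving from below 1 to above 1. Plot every time, and measure iron, ferritin and glutathione in both phases. Evidence is limited to one line, so test the mechanism by restoring iron.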